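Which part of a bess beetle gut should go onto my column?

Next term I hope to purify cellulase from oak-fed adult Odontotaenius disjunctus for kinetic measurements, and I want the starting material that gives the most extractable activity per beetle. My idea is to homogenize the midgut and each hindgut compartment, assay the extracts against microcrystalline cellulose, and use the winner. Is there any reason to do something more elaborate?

No, your screen measures just what you need. The more elaborate approach, opening each segment and assaying its contents apart from its wall, is for people asking which region has the most enzyme in with the food. It matters to them because about 80% of this beetle's midgut activity stays in the wall fraction, and the midgut loses first place to the combined hindgut when that fraction is excluded.

You are after yield. Any cellulase you can bring into solution is useful starting material, whether or not it would have met wood in the animal. Choosing by contents could steer you away from the richest source, and throwing out the midgut walls would waste most of that region's enzyme.

Prepare each intact segment with the extraction procedure you intend to scale up, and assay the clarified extract that would actually go onto the column. Multiply activity per milliliter by extract volume, then divide by the number of beetles. Expect the midgut to come out ahead, and purify from whole segments of the highest-yielding region.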